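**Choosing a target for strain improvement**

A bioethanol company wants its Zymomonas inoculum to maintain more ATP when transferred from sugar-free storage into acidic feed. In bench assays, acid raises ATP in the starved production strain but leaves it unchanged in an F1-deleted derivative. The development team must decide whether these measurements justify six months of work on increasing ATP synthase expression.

The decision should wait, because an F1 deletion may stay flat through losing substrate-level ATP production as well. An FO deletion with normal metabolism can still respond to acid, so the apparent target may be overrated.

Test the parent and both deletions, dividing each starved batch among acid, mock and 5 mM glucose. Accept as background only a mutant whose glucose response resembles the parent's. Subtract its mock-corrected acid rise, per biomass, from the parent's, and weigh the project against that provisional difference. If neither mutant passes, the synthase's share remains unknown.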